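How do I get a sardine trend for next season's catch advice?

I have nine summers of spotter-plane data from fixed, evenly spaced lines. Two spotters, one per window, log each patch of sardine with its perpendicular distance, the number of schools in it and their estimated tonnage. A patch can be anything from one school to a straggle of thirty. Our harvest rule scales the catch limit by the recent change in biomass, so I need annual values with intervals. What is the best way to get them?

The standard route is a detection function with patch size as a covariate, but that assumes a patch means the same thing at every distance. Your spotters may each log part of a patch beneath the plane, yet record a similar distant patch once. The model reads this as small patches being missed and adds fish you already counted. A spurious detection probability of 0.8 adds 25%, and if grouping habits change between years, your trend is distorted too.

Before fitting anything, plot total schools and total tonnage in equal-width distance bands, pooled and by year, alongside sighting counts and schools per sighting. Bootstrap transects to see whether noise could conceal a decline.

If patches get fewer and bigger while totals hold level, use a strip transect over that range. Each year's density is D = ΣB/(2wL), with ΣB the tonnage inside half-width w and L the distance searched. Resample transects for intervals. If totals fall too, narrow the strip or fit detection to individual schools.

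Standardize for spotters and weather, then give the harvest rule a relative index, since submerged fish go unseen.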